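A control that quietly does the treatment's job makes the treatment look idle. Consider antiviral coatings, which are commonly scored against the uncoated material. Bare stainless steel can sharply reduce recoverable virus over a long wet exposure, so a working coating may score nothing until both are compared with inert plastic.

Or consider experiments that induce a sense of unreality by having volunteers gaze into a mirror. Controls often watch a nature video, but solitary viewing in dim light also produces some detachment, and the gap between groups narrows. Both baselines move in the direction being tested.

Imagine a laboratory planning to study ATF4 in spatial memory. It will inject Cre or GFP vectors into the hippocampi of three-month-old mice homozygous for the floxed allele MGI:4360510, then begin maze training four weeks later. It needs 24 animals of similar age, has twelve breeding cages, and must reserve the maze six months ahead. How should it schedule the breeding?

The timetable commits everything to one altered baseline, whose own effects would go unseen. The floxed mouse is the steel beneath the coating, or the volunteer watching the video. If it already lacks ATF4, Cre will change nothing, and a role in memory could be wrongly rejected.

This allele is reported to be null without Cre, since its cassette disrupts the first splice donor. Homozygotes also survive poorly and have small eyes. The brain is probably deficient, although that remains untested.

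Schedule validation first. Sequence the junctions and intercross Cre-free heterozygotes, checking weanlings against the expected 25% homozygotes. Compare ATF4 in thapsigargin-treated neurons cultured from homozygous and wild-type littermates. Book the maze only if phenotypes and induction are normal. If the stock is null, switch to another validated allele or hippocampal knockdown.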